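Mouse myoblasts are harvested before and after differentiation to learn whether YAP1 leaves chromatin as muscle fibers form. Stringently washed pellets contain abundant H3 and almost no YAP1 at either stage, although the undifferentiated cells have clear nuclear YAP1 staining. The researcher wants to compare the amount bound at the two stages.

Pellet signal equals bound protein multiplied by the proportion surviving extraction. That proportion can approach one for H3 yet be tiny for YAP1, concealing any change. Plain fractionation remains suitable for localization, but this comparison requires raising survival before lysis.

Therefore, crosslink intact cells with DSP (1 mM in PBS, 30 minutes), quench with Tris, and extract with 6 M guanidine to remove background, including actin. Wash the pellet thoroughly, then heat with DTT to cleave the links before blotting.

Support comes mostly from human cells, and laboratories' findings vary, so verify using uncrosslinked controls and immunofluorescence.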